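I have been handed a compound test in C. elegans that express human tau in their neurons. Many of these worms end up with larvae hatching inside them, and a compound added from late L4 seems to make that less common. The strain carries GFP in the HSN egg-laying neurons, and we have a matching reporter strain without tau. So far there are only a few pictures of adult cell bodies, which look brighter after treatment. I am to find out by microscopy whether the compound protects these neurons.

Measuring cell bodies would be quick, but a treatment could change their appearance without changing function. In APOE4 work, the protective ptl-1 deletion makes HSN somas look larger and dimmer by itself. The more useful feature there is the proximal axon, the roughly 11 µm between soma and vulval muscles. That evidence comes from one laboratory and a different model, so I must validate it here.

First, I will set up both strains with compound and with vehicle. All imaging groups get FUdR from mid-to-late L4, because internal larvae may distort the neuron and discarding bagged worms would lose the worst cases. I will start with 80–100 animals per group on adult day 3, checking that bagging is rising by then.

Second, I will learn normal paths from controls. The axon either runs anteriorly and turns ventrally at a right angle, or runs directly ventrally.

Third, on coded images, I will call any extra right-angle turn, atypical 45° stretch or anterior hook abnormal, even in an unbroken axon. I will compare abnormal axons divided by scored axons with a chi-squared test, and trace length as support.

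Fourth, I will separately count blebbing, beading and missing processes or cells, which may or may not be informative here. A dim cell can look absent, so each apparent loss needs a look under differential interference contrast.

Fifth, I will score bagging in unsterilized siblings. A readout earns my trust if it orders the groups as bagging does, with compound alone near control.

Last, I will image L4 and day 1 animals and measure soma distance from the vulva and nerve cord. Kinks are easy to dismiss as guidance errors, but normal early paths and positions would point to adult onset. In that case I will report age-related axon dysmorphia, without claiming cell death.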